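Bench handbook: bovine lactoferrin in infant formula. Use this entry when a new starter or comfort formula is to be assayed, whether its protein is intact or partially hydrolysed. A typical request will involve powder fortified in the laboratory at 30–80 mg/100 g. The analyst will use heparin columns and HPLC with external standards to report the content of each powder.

The choice of extraction matters most. A single treatment with pH 8 phosphate, though adequate for milk and yogurt, fails to recover about half the lactoferrin added to some partially hydrolysed formulas. Results are mixed across laboratories, so check every new powder.

1. Weigh six 1 g portions and spike three near the expected content. Spikes expose preparation losses that external standards cannot correct.
2. Suspend each in 11.5 mL of 200 mM phosphate, pH 8, at 40°C. Vortex and shake for 60 minutes to bring the protein into solution.
3. Centrifuge at 8000g and 4°C for 20 minutes. Collect the supernatant, avoiding fat, to obtain a clean column load.
4. Extract again with 11 mL, because one round may be incomplete. Pool and dilute to 25 mL.
5. Load 5 mL onto an equilibrated 1 mL heparin column to capture lactoferrin. Wash away unbound material with 10 mL of 200 mM phosphate, pH 8.
6. Elute with 5 mL of 50 mM phosphate containing 1 M NaCl, pH 8. The salt releases the protein for C4 HPLC at 280 nm.
7. Subtract the unspiked mean from the spiked mean and divide by the addition. Accept the plain procedure at 90–110%, since there is then little loss to repair.
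8. Below 90%, prepare 200 mM disodium hydrogen phosphate, 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% (w/v) Tween 20, adjusted to pH 6.0 with phosphoric acid. This largely prevents the loss of freshly added lactoferrin. The lower pH and the urea both help, and the additives possibly act by loosening associations with food components.
9. Repeat steps 1–6 for that powder with this buffer as the extractant. Leave the wash and elution at pH 8, and keep the second round, which improves recovery below 100 mg/100 g. Report the content from these extracts.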